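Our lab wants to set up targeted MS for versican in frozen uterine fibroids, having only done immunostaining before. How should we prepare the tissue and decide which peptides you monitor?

I'd extract in guanidine, digest with chondroitinase and trypsin, and monitor peptides from each versican domain by PRM. Sample a consistent region of each fibroid, keeping an adjacent piece for staining.

Pulverise 30 to 50 mg frozen, then extract for 24 to 48 hours at 4 °C in ten volumes of 4 M guanidine HCl, 50 mM acetate, pH 5.8, with protease inhibitors. Clarify, precipitate with nine volumes of cold ethanol and wash. Treat 100 µg protein with 50 mU chondroitinase ABC in Tris-acetate, pH 8, for four hours at 37 °C. Add SDS to 5%, reduce, alkylate and trypsinise on an S-Trap.

Choose peptides in Skyline from a discovery run of pooled samples, filling gaps from PeptideAtlas. Take two or three each from G1 and G3 (shared by V0 to V3), GAG-alpha (V0 and V2) and GAG-beta (V0 and V1). Favour unique peptides of 8 to 20 residues without methionine, glycosylation sites or missed cleavages. Report domains separately, since ADAMTS cleavage separates G1 from G3.

Measure total G1 in the unfractionated extract. Cleaved G1 (versikine) lacks glycosaminoglycan chains and elutes early from DEAE, so the high-salt fraction can give weaker G1 signals even if G3 improves. This depends on cleavage in your fibroids, so compare fraction and extract before adding any enrichment.

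Order heavy standards once you've seen the peptides, spike them equally into every digest, and check linearity and replicate preparations, aiming for CVs below 20%. Digest one extraction pellet too, and extract twice if much versican remains.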